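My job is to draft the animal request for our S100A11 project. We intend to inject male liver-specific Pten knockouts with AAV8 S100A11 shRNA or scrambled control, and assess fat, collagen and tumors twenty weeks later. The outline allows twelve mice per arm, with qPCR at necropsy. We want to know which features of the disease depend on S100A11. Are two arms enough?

That depends on S100A10. In these mice, S100A11 shRNA takes away some of that protein by one month, and it is still down around our endpoint. Its message doesn't move, so our qPCR would look clean. So would a three-day pilot in hepatocytes.

I need westerns for both proteins, with matching mRNA measurements. That means eight extra mice per arm at one month, then eight of the final livers per arm, which also tells me how far knockdown has faded.

What would I misread otherwise? Silencing S100A10 gives less diet-induced fibrosis and more tumors in fatty liver, so losing it might pad our collagen benefit and cancel a drop in tumor count. I'll score volume separately, expecting it to roughly halve. For fat, different labs get opposite answers from S100A10 knockdown, and I'd need the direction in our own colony.

If the band weakens, I'll test a second hairpin and switch if it matches the knockdown while sparing S100A10. Otherwise I'll need an S100A10-only knockdown arm and an add-back arm. I'm requesting the early cohort now, with those further groups conditional on the blot.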